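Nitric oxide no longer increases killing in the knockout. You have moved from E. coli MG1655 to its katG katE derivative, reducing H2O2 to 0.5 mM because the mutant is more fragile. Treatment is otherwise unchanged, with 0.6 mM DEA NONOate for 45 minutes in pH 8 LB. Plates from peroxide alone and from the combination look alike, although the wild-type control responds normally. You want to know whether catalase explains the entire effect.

Lower the donor too. Repeat with 0.06 mM donor and 0.5 mM H2O2, including untreated and single-agent controls. NO sensitizes cells by stopping respiration, but this effect is already maximal near 0.03 mM donor. Higher doses add catalase inhibition, which is irrelevant in your mutant, and protection against peroxide, which can erase the remaining sensitization. Your matching plates may therefore reflect cancellation. Combined survival below the product of the single-agent surviving fractions reveals another pathway. Before ruling one out, cross 0.06, 0.15 and 0.6 mM donor with 0.25, 0.5 and 0.75 mM peroxide.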